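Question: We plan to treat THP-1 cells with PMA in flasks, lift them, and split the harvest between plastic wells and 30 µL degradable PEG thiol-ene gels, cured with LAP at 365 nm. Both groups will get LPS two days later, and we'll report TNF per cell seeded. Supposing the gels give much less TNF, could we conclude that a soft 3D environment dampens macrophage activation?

Best answer: Only one of your groups goes through casting, and it does so after the cells have changed state. A procedure that is gentle on cells in one state can injure them in another, and any deaths then look like reduced activity if you divide by the starting number.

Here PMA changes the state and photopolymerization is the procedure. THP-1 macrophages made on plastic can survive poorly under curing conditions that monocytes tolerate, possibly because they are more sensitive to radicals. Your low TNF might therefore come from a few survivors responding normally. Labs report mixed results, so you would need to check survival before claiming anything about activation.

I would encapsulate first and differentiate second. Cast untreated monocytes at 5 million cells/mL, and give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. Wash at least twice and move to PMA-free medium before adding LPS. Count live and dead cells in confocal stacks on days 1, 3 and 7, confirm that CD11b and CD68 resemble those of your plastic group, and report TNF per viable cell.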